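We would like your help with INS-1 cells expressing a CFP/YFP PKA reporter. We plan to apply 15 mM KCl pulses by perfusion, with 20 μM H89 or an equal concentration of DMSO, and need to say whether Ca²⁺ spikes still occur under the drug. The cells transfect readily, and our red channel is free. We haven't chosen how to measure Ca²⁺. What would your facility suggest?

Solvent effects are what most users ask about, and your DMSO control already covers them. The harder part is establishing presence or absence when the treatment may reduce the signal. A sensor picked for its convenient colour may cover the normal response and still be blind to what remains after inhibition. Your free channel invites RCaMP, and relying on it alone could lead you to call weakened spikes abolished.

In the related MIN6 line, KCl-evoked spikes can continue under H89 with no RCaMP response, probably because its affinity is too low. For INS-1 this is only a suspicion, which a paired recording should settle.

Use RCaMP with your reporter in one set of dishes. In a sister set, use RCaMP with high-affinity YC-Nano50, which takes over the CFP/YFP channels and so excludes the reporter. Perfuse both sets identically, with and without H89, including it in the treated dishes' baseline and wash solutions. After confirming that both indicators follow each control pulse, judge spiking from reversible, pulse-locked YC-Nano50 rises above buffer-only switches. A response in YC-Nano50 alone would mean that spikes persist in the parallel cells and RCaMP misses them.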